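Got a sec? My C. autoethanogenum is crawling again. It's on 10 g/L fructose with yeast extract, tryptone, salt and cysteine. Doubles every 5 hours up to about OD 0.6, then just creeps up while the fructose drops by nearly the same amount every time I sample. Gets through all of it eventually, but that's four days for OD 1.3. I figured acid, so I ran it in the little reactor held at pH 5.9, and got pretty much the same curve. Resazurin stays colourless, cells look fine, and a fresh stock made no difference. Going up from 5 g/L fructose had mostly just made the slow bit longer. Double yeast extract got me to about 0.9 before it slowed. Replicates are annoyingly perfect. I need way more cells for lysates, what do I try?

My best bet is iron limitation, since your recipe has no added metals, and yeast extract and tryptone can supply too little for an acetogen. Once iron runs out, the cells have a fixed amount of working enzyme, so fructose falls at a constant rate while they build little biomass. Extra yeast extract brings a little more iron and delays the slowdown.

Try these in duplicate bottles from one preculture, separately and all together, against your current medium:

1. Add 20 mg/L ferrous sulfate heptahydrate from a fresh anoxic stock. That should cover 10 g/L fructose, but raise it if you add more sugar.
2. Add an acetogen trace element mix, such as the one in ATCC 1754 (PETC), at 10 mL/L. Make sure nickel, cobalt, tungsten and selenium are included.
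3. Add Wolfe's vitamins at 10 mL/L, filter sterilised, because a vitamin shortage would also respond to yeast extract.
4. Add 0.2 g/L magnesium sulfate heptahydrate, 0.5 g/L potassium phosphate and 1 g/L ammonium chloride to cover the major minerals.

For a quicker answer, split a culture that's already crawling and spike it the same way. The right addition should speed it up within a day. A little black iron sulfide is harmless but inflates OD, so follow fructose too.

If you just want cells, go straight to everything together in the reactor at pH 5.9, as acid will probably be your next limit. Failing that, scale up the volume with double yeast extract and harvest around OD 0.8, since starved cells may give less active lysates. Keep iron the same between batches you compare, as it can shift products towards ethanol and may change enzyme activities.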